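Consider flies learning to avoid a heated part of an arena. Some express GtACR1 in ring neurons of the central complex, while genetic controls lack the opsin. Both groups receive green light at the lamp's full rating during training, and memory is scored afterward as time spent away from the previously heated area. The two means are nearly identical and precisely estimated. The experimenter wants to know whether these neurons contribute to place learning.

Compare both genotypes at dimmer intensities too, for the following reason.

At intensity I, controls score C(I), which includes their response to light itself. Experimental flies score E(I) = C(I) + D(I), where D is the silencing effect. Hence D(I) = E(I) − C(I), which requires controls at that same intensity.

Membranes and feedback circuits are nonlinear, so D need not grow with I. Therefore D(maximum) = 0, however precise, does not imply zero elsewhere. Whether these neurons behave this way must be measured: estimate D at 1, 5, 20 and 100 percent, and replicate any effect.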